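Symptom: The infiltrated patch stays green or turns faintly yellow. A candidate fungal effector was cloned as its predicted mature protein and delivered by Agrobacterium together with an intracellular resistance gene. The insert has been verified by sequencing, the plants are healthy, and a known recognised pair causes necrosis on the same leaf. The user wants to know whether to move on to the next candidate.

Action: Keep the candidate, and count the residues you removed. A predicted signal peptide longer than roughly 30 residues is suspect, as is one on which two programs disagree. Cutting just a few residues too far can silence an otherwise strong response. From the complete coding sequence, make an uncut construct and shorter deletions spaced five or six residues apart, beginning near 20. Include both kinds, because certain effectors fail when uncut. Compare them in one vector, with and without the resistance gene. This advice rests on few effectors, so let the comparison show whether the boundary was your problem.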